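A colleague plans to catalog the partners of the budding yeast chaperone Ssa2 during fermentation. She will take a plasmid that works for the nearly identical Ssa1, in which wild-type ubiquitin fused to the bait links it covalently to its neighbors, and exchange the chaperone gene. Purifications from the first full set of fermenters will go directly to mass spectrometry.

Success with Ssa1 cannot vouch for Ssa2. In human U2OS cells, wild-type ubiquitin serves HSP70 well but leaves its close relative HSC70 almost without hits, possibly through proteasomal destruction of the conjugates. K48R ubiquitin gives HSC70 hundreds.

To learn whether Ssa2 is affected, she should express both versions in yeast, each beside a matching control lacking ubiquitin's last two glycines, blot for bait and conjugates, and purify on a small scale. The fermenters should then get the K48R strain, unless wild-type enriches known partners over its control about equally well.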